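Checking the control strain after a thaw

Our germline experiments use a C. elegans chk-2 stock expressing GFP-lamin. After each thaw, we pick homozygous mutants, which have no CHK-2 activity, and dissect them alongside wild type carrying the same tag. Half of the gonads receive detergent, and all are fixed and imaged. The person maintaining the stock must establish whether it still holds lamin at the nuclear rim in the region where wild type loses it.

Extraction can mislead when a mutant keeps enough phosphorylation to release lamin into detergent without redistributing it normally. Weakened kinases and small site substitutions therefore need rim-to-interior measurements in unextracted gonads too. These animals lack CHK-2 activity altogether and are being checked for resistance, so ordinary extraction answers the question.

1. Incubate dissected gonads for five minutes in PBS with 0.5% Triton X-100 to remove loosened lamin. Keep the other half in PBS to show the starting signal.
2. Fix for ten minutes in 2% formaldehyde, wash, and image within a day. Matching the timing keeps the strains comparable.
3. Calculate 100 × early meiotic rim intensity/mitotic rim intensity for each gonad. Mitotic nuclei resist detergent and provide an internal reference.
4. Confirm that wild type loses signal at meiotic entry and is resistant again by mid-pachytene. Otherwise, a failed extraction could be mistaken for resistance.
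5. Accept the stock if mutant gonads consistently retain their early meiotic rims, because that is the behavior required of this control.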